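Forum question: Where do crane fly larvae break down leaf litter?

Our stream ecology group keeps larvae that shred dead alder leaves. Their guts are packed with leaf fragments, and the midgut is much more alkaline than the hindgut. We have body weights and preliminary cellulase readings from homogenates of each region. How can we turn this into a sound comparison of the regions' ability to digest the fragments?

Best answer: Separate each region's contents from its wall while the gut is freshly dissected. The peritrophic membrane keeps leaf fragments off the midgut epithelium, so a homogenate includes enzymes that probably never meet them. In a wood feeder, tissue can hold most midgut activity and make that region wrongly appear dominant. The evidence is too slim to assume this for crane flies, so measure both fractions.

Open each segment, including the membrane, in about 100 µL of cold buffer matching its luminal pH. Rinse without scraping, and put the fluid and all fragments in one tube and the wall in another. Disrupt them, spin at 20,000 × g for 10 minutes at 4°C, and save the supernatants. Since particles can retain considerable enzyme, wash the pellets with protease inhibitor solution, extract with mild detergent for 10 minutes on ice, and clarify.

Assay both extracts at the regional pH with matching blanks. Multiply each rate by extract volume over assayed volume, divide by body mass, and add the two. Compare midgut contents with all hindgut contents within replicates, treating the result as digestive capacity. If the contents hold a similar share of activity in every region, ordinary homogenates will rank them adequately.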